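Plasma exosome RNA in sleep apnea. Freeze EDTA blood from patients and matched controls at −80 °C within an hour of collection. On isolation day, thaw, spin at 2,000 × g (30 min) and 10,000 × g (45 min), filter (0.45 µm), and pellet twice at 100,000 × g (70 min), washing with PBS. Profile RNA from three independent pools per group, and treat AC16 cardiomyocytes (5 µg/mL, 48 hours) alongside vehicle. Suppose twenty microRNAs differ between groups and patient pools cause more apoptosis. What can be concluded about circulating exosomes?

The decisive step is freezing the blood before removing its cells. Without cryoprotectant, freezing and thawing ruptures most red cells and damages platelets and leukocytes, so the first spin yields a blood lysate.

Roughly, each millilitre of blood contains five billion red cells, 250 million platelets and perhaps one to ten billion native small vesicles. Just one small vesicle per red cell would rival the native population, and each cell has enough membrane for thousands of 100 nm vesicles. Even 0.1% conversion would therefore match or exceed it. Lysis also releases about 150 mg/mL haemoglobin and abundant microRNAs such as miR-451a and miR-16.

The cleanup cannot reverse this. The early spins and filter remove large debris, but small membrane fragments pass through and pellet with exosomes at 100,000 × g. Washing reduces soluble haemoglobin, yet even 0.01% carryover is about 15 µg per millilitre of blood, substantial beside a 5 µg/mL dose.

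Identical handling does not cancel the problem, because sleep apnea can alter haematocrit, platelet activation and blood cell contents. Those differences could produce both the microRNA changes and the extra apoptosis, and a vehicle control cannot distinguish them from exosome effects.

Nothing specific can be concluded about circulating exosomes. The results show that particles from frozen whole blood differ between groups, and most were probably created by freezing and thawing. The study needs fresh blood, spun promptly twice at about 2,500 × g for 15 minutes, with the platelet-poor plasma checked for haemolysis and only then frozen.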